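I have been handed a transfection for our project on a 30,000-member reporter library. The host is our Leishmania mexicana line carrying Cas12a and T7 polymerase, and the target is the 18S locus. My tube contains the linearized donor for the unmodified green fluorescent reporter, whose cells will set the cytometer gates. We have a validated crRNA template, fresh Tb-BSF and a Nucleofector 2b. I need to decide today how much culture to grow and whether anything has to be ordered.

There is only one construct in my tube. Every correct integrant will carry the same reporter, so I have no diversity to preserve, however large the rest of the project is.

Yield would worry me if I were integrating the library itself. That takes millions of independent transfectants, and homemade buffer is about 20 times less efficient than the Lonza Basic Parasite Nucleofector kit, even with the site cut. For that job I would use kit reagent and kit cuvettes, each holding 10⁸ cells with 10 µg of donor and 10 µg of crRNA template in 120 µL, and hope for about a million transfectants apiece.

Here, 10⁷ cells in Tb-BSF at around one in 2,000 should give me some 5,000 transfectants, and a handful would do. I will grow an ordinary flask, deliver donor and crRNA template with program X-001, and add the donor's drug after six hours while keeping the Cas12a selection on. Then I will confirm integration by PCR and check fluorescence. Nothing needs ordering.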